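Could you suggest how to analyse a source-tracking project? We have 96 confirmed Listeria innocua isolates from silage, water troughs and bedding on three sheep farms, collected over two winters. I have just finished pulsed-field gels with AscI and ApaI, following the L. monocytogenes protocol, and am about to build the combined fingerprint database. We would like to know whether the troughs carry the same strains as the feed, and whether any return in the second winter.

Build the database so that a good AscI pattern is enough for entry. Some L. innocua clones consistently yield no usable ApaI profile. Demanding both fingerprints would erase such a clone from feed and troughs together, and it could be your commonest link. Evidence for this comes from a limited dairy setting, so find out how often it happens on your farms.

1. Compare all acceptable AscI lanes using Dice similarity, UPGMA and 1.5% position tolerance, and group those you cannot distinguish.

2. Give each ApaI failure one more attempt with a new plug. Include a strain that ApaI is known to cut, since your XbaI-digested marker says nothing about that enzyme. A failed control means the run needs fixing, while failure with both enzymes points to the plug.

3. When the control cuts and the new plug digests with AscI but still not ApaI, enter "ApaI non-typeable". Keep the isolate and stop there. One repeat is a practical limit.

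4. Name pulsotypes by AscI pattern plus ApaI pattern or non-typeable status. Use another code for "not tested", and confirm that the software retains entries without ApaI bands. Where typeable and non-typeable isolates share an AscI pattern, label them possibly related.

5. Sequence representatives across farms, materials and winters, because failing alike does not make isolates identical. Multilocus sequence typing offers support but may separate fewer strains than AscI. Genomes resolve more.

6. Decide beforehand what counts as persistence, such as recovery on one farm over six months or more. Mark conclusions based on one enzyme, and remember that new silage could reintroduce a strain.

Finally, count ApaI failures by AscI type and by run. Those tracking a type across runs suggest biology, and those tracking a run suggest technique. Redo your source links and persistence list with AscI alone, and account for anything missing from the combined version.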